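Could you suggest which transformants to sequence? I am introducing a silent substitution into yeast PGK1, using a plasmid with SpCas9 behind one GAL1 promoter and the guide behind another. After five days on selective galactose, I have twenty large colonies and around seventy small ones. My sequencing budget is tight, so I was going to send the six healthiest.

Plates like yours arise when the plasmid's two GAL1 promoters recombine in some cells. Those cells probably lose editing machinery but retain the marker, so they form large, often unedited colonies. Cells with intact plasmids bear the cost of Cas9 and repair, and can stay small even with a silent edit.

Leave the six you had in mind and pick eight to twelve small, isolated colonies. Amplify the locus with primers outside the donor arms, then sequence clean products to find the substitution, because small size only improves your odds.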